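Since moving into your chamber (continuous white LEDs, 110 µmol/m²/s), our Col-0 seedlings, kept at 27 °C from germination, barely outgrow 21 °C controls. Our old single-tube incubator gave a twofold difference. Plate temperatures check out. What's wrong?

Most likely the light is too strong for seedlings warmed from germination. Continuous white LEDs at 110 µmol/m²/s keep phyB and cry1 very active, and both restrain PIF4, which drives warm elongation. Your single tube was probably much dimmer. I'd drop to about 10 µmol/m²/s at both temperatures, using the dimmer or neutral density film, as even 40 can weaken the response considerably.

Alternatively, keep the light as it is, grow everything at 21 °C for four days, then move half to 27 °C for four more. Seedlings grown this way respond strongly in bright light, though mutants may behave differently from how they did on your old schedule.

If that only partly helps, there are two other things to consider.

- The spectrum may be contributing. Cool white LEDs have a strong blue peak and almost no far-red, so they can suppress elongation even at matched intensity. Try warm white LEDs or turn down the blue channel. A little far-red can also help, but it will lengthen your controls too.
- The photoperiod may have changed. If the old incubator ran on a timer, copy its schedule. Otherwise, short days of 8 hours light usually give strong warm elongation and let you keep a higher intensity.

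The best intensity depends on your lamps, and the quickest test takes about a week. Sow one seed batch on your usual medium and stratify for three days. Then grow plates at each temperature uncovered, shaded to about 40 and shaded to about 10 µmol/m²/s, with three plates per condition, and measure on day four. Include cry1 if you have it, since a strong response in uncovered cry1 beside a weak one in Col-0 points to the light. Layers of white paper will do for shading, provided you check the light and temperature underneath. If the old incubator is still available, run the same batch there and measure its light at plate height.

If shading restores the twofold difference, keep the brightest setting that does so. If only the old incubator works, look to spectrum or photoperiod. If neither works, try fresh seed and check whether the medium has changed, especially its sucrose.

Compare lengths in millimetres with your old data as well. Short seedlings at both temperatures fit too much light, whereas unusually long controls would mean the 21 °C plates are getting too little.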